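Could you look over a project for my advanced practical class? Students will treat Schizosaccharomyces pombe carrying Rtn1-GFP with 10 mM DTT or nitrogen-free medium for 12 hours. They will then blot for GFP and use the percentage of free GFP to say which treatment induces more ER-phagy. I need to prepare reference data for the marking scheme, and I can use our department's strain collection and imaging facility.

Base your answer key on a measurement that works without vacuolar proteases. DTT can inhibit the digestion that frees GFP, so flawless student blots could still make the stronger inducer look weaker.

Grow fsc1Δ cells, in which autophagosomes fail to fuse with vacuoles, and give them your two treatments alongside an untreated control. At 12 hours, fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. Score autophagosomes enclosing a membrane ring in more than 50 consistently selected cells per condition, and report these double rings per cell. Their ER origin is inferred from appearance.

Also image your reporter strain with Cpy1-mCherry. Calculate the background-corrected share of cellular GFP inside vacuoles, minus the untreated share, treating this as a rough, pH-sensitive estimate.

Have students rank by counts and images, then compare with their blots. Evidence for an actual reversal is thin, so don't assume DTT will win. If the class ever switches to budding yeast, rank by delivery alone, because DTT-induced ER whorls bypass autophagosomes there.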